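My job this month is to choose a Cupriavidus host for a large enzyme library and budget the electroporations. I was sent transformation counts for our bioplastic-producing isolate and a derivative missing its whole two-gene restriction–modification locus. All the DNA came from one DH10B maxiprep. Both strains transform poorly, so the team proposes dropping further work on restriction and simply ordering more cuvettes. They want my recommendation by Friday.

The budget depends on whether restriction really is unimportant, and these counts cannot tell me. The derivative lost its methyltransferase too. If that released a methylation-dependent nuclease, our Dcm-marked DNA would meet a new obstacle, and we could be overlooking a much better host. The frequency of this effect is unknown, so I can't promise a gain.

I'll recommend making an endonuclease-only knockout before ordering. Its efficiency with unprotected plasmid, divided by the isolate's, tells us what removing restriction buys. I'll dismiss the system only if the interval, calculated from log efficiencies, sits tightly around one.

Each candidate will receive plasmid from DH10B, methylation-deficient E. coli, the isolate and the derivative. I'll also grow the derivative with either a methyltransferase construct or empty vector before making it competent. A preference for its own DNA, with the construct selectively rescuing methylated DNA, would indicate a substituted barrier. That would favor keeping the methyltransferase or changing our DNA source.

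Then I'll divide the required library size by transformants per electroporation for the best practical pairing.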